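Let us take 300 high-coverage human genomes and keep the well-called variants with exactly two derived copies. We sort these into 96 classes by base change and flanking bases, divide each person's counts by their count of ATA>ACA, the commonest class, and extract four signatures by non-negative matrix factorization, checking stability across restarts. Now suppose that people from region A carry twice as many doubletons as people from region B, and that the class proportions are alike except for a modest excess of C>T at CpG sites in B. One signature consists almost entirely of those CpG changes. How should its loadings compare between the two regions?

It helps to ask what each step does to these counts besides its intended job. Dividing by ATA>ACA removes the overall number of doubletons, since doubling every class doubles both numerator and denominator. It also passes any variation in that class into all the others. To erase or reverse the CpG contrast, though, ATA>ACA would have to be enriched in B, relative to the other classes, by at least as much as the CpG changes are. You have specified that the other proportions are alike. Sampling noise in the commonest class should be comparatively small, and it rescales a person's whole profile rather than singling out CpGs.

Selecting doubletons also does more than pick rare variants. Highly mutable CpG sites can reach two copies through independent mutations, and the contribution of those events depends on demography and sampling. That could matter for explaining a modest excess, but the excess would still be present in the matrix you factorize.

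Finally, factorization can divide the common CpG background among several signatures, and stability across restarts does not make that division unique. To hide the contrast, another signature would have to absorb B's excess. That is unlikely when one signature is almost purely CpG and nothing else systematically separates the regions, because this signature is the natural way to fit the difference.

You should therefore expect higher loadings in region B, and A's twofold greater doubleton count will not reverse that. The difference should correspond to B's modest extra CpG contribution relative to ATA>ACA, although the ratio of loadings need not equal the ratio of CpG proportions if other signatures carry some of the baseline. Read it as relative enrichment of CpG C>T among B's doubletons, which by itself does not establish a higher mutation rate.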